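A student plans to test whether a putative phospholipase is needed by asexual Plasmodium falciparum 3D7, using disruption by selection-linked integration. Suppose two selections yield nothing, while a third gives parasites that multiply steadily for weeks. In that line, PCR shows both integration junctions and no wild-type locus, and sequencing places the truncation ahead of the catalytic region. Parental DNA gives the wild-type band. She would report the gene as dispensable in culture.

**1. When does this kind of experiment leave a gene's status open?**

It does so when no integrants are recovered. Disruption by selection-linked integration can fail repeatedly for dispensable genes, and does for very roughly one in six dispensable putative phospholipases in 3D7. In a set with few essential genes, such cases can make up most of the failures. If all three selections came up empty, she would record the gene as undetermined and shortlist it for conditional knockout.

**2. Which fact decides her case, and how is it established?**

She would have a verified knockout that grows. The reasoning has four steps. First, the two junction products show that the construct entered the intended locus. Second, the wild-type product is absent although the same reaction works on parental DNA, so parasites with an intact gene are not sustaining the culture. Third, the truncation comes before the catalytic region, so the shortened protein lacks the part that does the enzyme's work. Fourth, weeks of multiplication show that the parasites can proliferate in that state.

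The two empty selections do not weigh against this. Whether they reflected a technical problem or a fitness cost under selection, parasites lacking the functional gene would still be alive and dividing. This is a question that the technique can decide alone.

**3. What should she do and report?**

She should document the junction reactions, the wild-type reaction with its parental control, the position of the truncation, and the period of observed growth. Her methods should note that one of three selections yielded the line. Her claim should name the strain, medium and life stage, since it concerns the ability to grow asexually under those conditions. No conditional knockout or redesigned construct is needed. She should go ahead and report the gene as dispensable for asexual blood-stage growth in her cultures.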